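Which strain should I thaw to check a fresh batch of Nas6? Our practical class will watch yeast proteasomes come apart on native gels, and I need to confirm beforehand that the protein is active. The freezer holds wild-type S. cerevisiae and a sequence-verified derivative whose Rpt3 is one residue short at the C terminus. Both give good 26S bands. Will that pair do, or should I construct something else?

That pair will do. Deletion length becomes a concern with Rpt2, where the full three-residue HbYX motif must go before Nas6 has a visible effect. Your mutation is in Rpt3, for which losing the terminal residue already confers sensitivity.

Lyse both strains with 1 mM ATP and 5 mM magnesium chloride, treat with 0, 0.1 and 1 µM Nas6, and probe native blots for regulatory and core particles. An active batch will deplete doubly capped proteasomes and increase free regulatory particle in the mutant while leaving wild type intact.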